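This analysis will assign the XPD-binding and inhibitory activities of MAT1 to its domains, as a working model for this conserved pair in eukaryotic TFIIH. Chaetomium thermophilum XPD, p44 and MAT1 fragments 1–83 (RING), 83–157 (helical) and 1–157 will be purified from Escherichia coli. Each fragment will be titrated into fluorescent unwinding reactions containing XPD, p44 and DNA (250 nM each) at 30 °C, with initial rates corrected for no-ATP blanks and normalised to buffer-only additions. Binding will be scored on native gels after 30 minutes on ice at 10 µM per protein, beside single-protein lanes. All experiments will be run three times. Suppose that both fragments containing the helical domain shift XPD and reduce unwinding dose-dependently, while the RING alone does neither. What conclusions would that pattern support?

Start with what survives purification. The isolated RING could lose zinc or misfold, or its complex could dissociate in the gel, giving a false negative. That limits what you can say about weak RING contacts, but it cannot explain away the activity of 83–157, which has no RING. At 10 µM, a reasonably stable complex should be well populated, and your single-protein lanes distinguish a shift from a fragment's own band.

In the unwinding reaction, a fragment could end up on the DNA instead of XPD, making substrate unavailable. It would have to occupy a substantial share of the 250 nM DNA to mimic inhibition. Nothing here suggests such affinity, and having both inhibitory fragments bind XPD without DNA makes action through XPD the simpler explanation. A DNA shift at the highest dose would check this if inhibition requires a very large excess.

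Finally, unwound DNA has to register as fluorescence. A fragment could quench the dye, which subtracting a blank would not fully correct. However, these small domains have no strong visible chromophore, and substantial quenching would probably show as a dose-dependent change in the no-ATP readings.

Your pattern would support the conclusion that residues 83–157 are sufficient both to bind XPD and to inhibit its p44-stimulated unwinding, while the RING is dispensable for both and has no detectable activity alone. That is a reasonable working model for the conserved pair. It leaves open how inhibition works and whether other MAT1 regions modulate it in intact TFIIH.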